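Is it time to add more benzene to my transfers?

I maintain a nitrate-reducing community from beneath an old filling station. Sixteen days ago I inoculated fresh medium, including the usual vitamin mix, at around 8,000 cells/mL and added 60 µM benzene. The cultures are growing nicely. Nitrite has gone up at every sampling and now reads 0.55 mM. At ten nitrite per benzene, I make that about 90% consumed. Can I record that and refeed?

That 90% would describe your bottles as nearly exhausted when they probably still hold most or all of their benzene. Refeeding could double the dose.

A very dilute transfer gives other community members time to grow before the degraders get going. They appear to use additives such as vitamins, and they can make as much nitrite as you see, however lean the recipe looks. Benzene loss tends to arrive later, as the nitrite curve flattens. Here is how to find out where you stand.

First, and most importantly, log "nitrate reduction, benzene use not yet shown" and postpone feeding.

Second, run gas chromatography on plenty of replicates. Include bottles without inoculum, bottles without benzene and bottles without vitamins. Similar nitrite without benzene points to another donor.

Third, pair every benzene reading with nitrate and nitrite from that bottle. Graph nitrite versus nitrate used, and benzene versus nitrite. Expect an initial slope near one on the first graph, and check whether benzene begins disappearing where it bends downward. Even beyond that bend, avoid your factor of ten, because applying it to the additional nitrite can give an answer several times too low.

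Fourth, sort bottles into unstarted, degrading and depleted groups, whatever their age. Some may finish before their siblings begin.

Fifth, estimate degrader numbers by correcting 16S fractions for gene copy number and multiplying by total counts. Peptococcaceae are worth watching, whereas overall growth tells you little.

Sixth, balance the electrons. Under denitrification, count two for each nitrite formed and five for each consumed nitrate not recovered as nitrite. The surplus over your benzene-free bottles should approach 30 per benzene lost, less what goes into biomass.

There is no universal nitrite level at which the switch occurs. The case for vitamins is also circumstantial, so use those controls to test it in your medium.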